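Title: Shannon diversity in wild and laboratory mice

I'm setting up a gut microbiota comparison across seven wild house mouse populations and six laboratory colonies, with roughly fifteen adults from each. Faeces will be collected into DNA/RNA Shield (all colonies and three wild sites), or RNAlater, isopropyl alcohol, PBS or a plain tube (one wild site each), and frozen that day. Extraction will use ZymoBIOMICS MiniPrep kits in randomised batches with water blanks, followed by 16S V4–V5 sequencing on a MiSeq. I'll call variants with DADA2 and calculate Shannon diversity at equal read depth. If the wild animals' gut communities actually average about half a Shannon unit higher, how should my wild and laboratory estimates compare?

Collection medium is the first consideration, because it differs only among the wild sites. PBS and plain tubes do not stop bacterial growth, while RNAlater and alcohol can alter DNA recovery. However, large blooms generally need prolonged warmth, and these samples are frozen the same day. Since only four of seven wild sites are affected, erasing a 0.5 difference would require them to lose about 0.9 Shannon units each. A rough expectation is a shift of 0.1 to 0.2, not necessarily in the same direction, which would move the wild mean by about 0.1 at most.

The second consideration is whether a workflow established largely on human stool, laboratory animals and mock communities suits wild mouse faeces. It relies on abundant bacterial DNA, effective lysis, removable inhibitors and conserved primer sites. Wild pellets contain more varied plant, insect and soil material, but they remain dense in bacteria from broadly the same major groups. Bead beating and inhibitor removal should therefore work comparably, and dietary chloroplast and mitochondrial reads can be filtered routinely. DADA2 infers variants without a reference database, so unfamiliar wild taxa still count, and the very rare variants it misses contribute little to Shannon diversity.

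The wild estimates should therefore average roughly half a Shannon unit above the laboratory estimates, subject to sampling variation among the thirteen populations and colonies. Comparing the three DNA/RNA Shield wild sites with the colonies provides a built-in check, and should show a similar gap with less precision.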